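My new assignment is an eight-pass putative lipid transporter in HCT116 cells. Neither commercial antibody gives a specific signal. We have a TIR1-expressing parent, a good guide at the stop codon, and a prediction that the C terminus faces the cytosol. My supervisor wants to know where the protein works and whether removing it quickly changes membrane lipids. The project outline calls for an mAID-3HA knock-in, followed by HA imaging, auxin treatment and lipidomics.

The outline assumes that the fusion goes wherever the native protein goes. With about 11 kDa added, most of it might sit in the ER or Golgi while a trickle reaches its destination and keeps the cells healthy. Detergent solubility and auxin response could look fine, and fractionating that line would only repeat the error. I need a separate 3HA-only knock-in to tell me the location.

I'll build both at once from the same parent, with identical guide, arms, linker and untranslated region. I'll assign the organelle by co-staining the 3HA cells, looking at several cell-cycle stages in case the protein only visits it.

Untreated degron cells will go through the same staining, including ER and Golgi markers. For every cell, I'll subtract background and divide the HA intensity within each marker mask by whole-cell HA intensity. The spread among clones will be my yardstick for a real difference. Longer exposures should help reveal any faint pool at the destination. I'll also run both lysates on one gel, where a changed balance of full-length and shorter forms, allowing for tag mass, would suggest altered processing.

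If the lines conflict, I'll lean toward 3HA and test that location by mass spectrometry of fractionated untagged cells. That test matters especially if 3HA also marks the ER or Golgi. The concern comes from one protein in another organism, and size isn't the proven cause, so my lines may well agree.

A misplaced fusion could still serve for depletion. It must behave normally untreated, degrade efficiently, and give a phenotype that a degron-free copy rescues and RNA interference reproduces. Failing that, I'll move the degron or switch systems.

For lipidomics, I'll include untreated degron cells and auxin-treated parental cells alongside the untreated parent, since the tag could shift lipids before any depletion begins.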